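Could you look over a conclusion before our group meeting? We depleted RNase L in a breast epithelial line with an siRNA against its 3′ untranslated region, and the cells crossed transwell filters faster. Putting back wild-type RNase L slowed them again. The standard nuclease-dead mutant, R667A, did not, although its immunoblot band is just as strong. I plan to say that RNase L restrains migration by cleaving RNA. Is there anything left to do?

Yes. R667A could also disturb conformation or partner binding, which equal bands cannot exclude. Disable the enzyme by a second route: add Y312A, which changes one contact with the activator 2-5A outside the nuclease domain. Compare both with wild type at matched expression, measuring migration and ribosomal RNA cleavage after 2-5A transfection.

If Y312A is inactive yet rescues, cleavage is probably dispensable despite R667A, though you should check for weak residual activity. If both fail, a catalytic requirement is more plausible but unproven. For now, report that dependence on cleavage is unresolved.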